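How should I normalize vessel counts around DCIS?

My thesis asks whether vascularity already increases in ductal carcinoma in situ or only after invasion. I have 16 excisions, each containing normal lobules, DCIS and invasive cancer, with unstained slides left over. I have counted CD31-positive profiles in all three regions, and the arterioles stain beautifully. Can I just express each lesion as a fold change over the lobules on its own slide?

Breast vessels change their markers with disease. Normal lobular capillaries can be mostly CD36-positive without visible CD31 or von Willebrand factor, invasive cancers have CD31-positive vessels that largely lack CD36, and DCIS has a mixture. Your fold change could rise without any added vessels, even within one slide. Bright arterioles do not prove that capillaries were detected.

Stain the leftover slides for both CD36 and CD31, plus vimentin to help screen out plasma cells. Set cutoffs using slides without primary antibody, and outline regions by anatomy, separating lobular from interlobular stroma. Verify a sample of CD36-only profiles by their laminin sheath, single-file red cells and continuity with CD31-positive vessels. Ignore fat cells, and do not score pericytes separately.

Base your fold changes on (CD36-only + CD31-only + double-positive vessels) / area. Plot the three proportions as well, to distinguish changing phenotype from increasing density.

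This pattern has had mixed support across labs. Check how many validated capillaries your own CD31 stain misses after titrating it on lobules.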